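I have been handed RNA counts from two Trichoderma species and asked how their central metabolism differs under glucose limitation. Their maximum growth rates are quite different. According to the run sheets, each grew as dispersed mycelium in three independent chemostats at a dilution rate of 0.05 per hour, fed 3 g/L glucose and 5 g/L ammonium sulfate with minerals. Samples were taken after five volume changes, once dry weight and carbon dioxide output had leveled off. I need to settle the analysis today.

My first question is whether these samples represent the nutritional state on the label. With mats in a dish of rich broth, I would not take dry weight as an answer. The amino acids can run out while mass is still rising, so I would want spent-broth measurements before comparing anything.

But these are steady-state chemostats. Medium arrives continuously, and there is no initial stock of amino acids for the faster species to finish sooner. The feed supplies about 1 g of nitrogen per liter, several times what the biomass made from 3 g of glucose could need. Glucose is limiting on purpose, and the dilution rate holds both species at the same growth rate. I have no reason to restage the samples or request amino acid assays.

I will use all six runs, subject to ordinary sequencing quality checks. I will match orthologs, normalize for depth and gene length, and test the species effect with each vessel as one replicate. My report will describe the results as differences during glucose-limited growth at this dilution rate.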